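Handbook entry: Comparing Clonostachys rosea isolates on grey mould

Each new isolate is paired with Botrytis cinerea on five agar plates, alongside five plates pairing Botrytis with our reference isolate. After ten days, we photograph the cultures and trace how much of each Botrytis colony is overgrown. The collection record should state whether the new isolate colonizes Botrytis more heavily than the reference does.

1. Keep the tracings as a secondary record. They miss thickness and buried hyphae, so equally overgrown colonies can hold different amounts of Clonostachys.
2. Collect all mycelium inside the Botrytis outline, including the overgrowth and the layer touching the agar. This step matters most, because plugs and light scrapes miss uneven or hidden growth.
3. Weigh, freeze and homogenize each harvest separately, then extract a weighed portion, which now represents the whole colony.
4. Run absolute qPCR with Clonostachys-specific primers. The target needs equal copy number across isolates for counts to be comparable. Botrytis DNA alone must give no signal.
5. Fit Cq = a + b × log10(copies) to tenfold standards, so that each reaction yields a count, N = 10^((Cq − a)/b).
6. Multiply N by the dilution factor, elution/template volume and harvest/extracted mass to recover copies per colony.
7. Compare log10 totals using plates as replicates, since each grew independently. Note sporulation, because spores and dead cells also contribute DNA. A higher total does not prove killing.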